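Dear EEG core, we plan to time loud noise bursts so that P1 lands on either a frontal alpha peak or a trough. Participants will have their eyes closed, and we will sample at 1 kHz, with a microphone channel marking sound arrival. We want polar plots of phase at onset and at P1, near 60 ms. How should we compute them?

Uncertain sound timing needn't concern you, since the microphone records it.

Your second time point, however, sits at the leading edge of a response. Methods that smooth symmetrically in time import some of that response, tugging different starting states toward one answer. Here a standard zero-phase filter would admit the burst's later waves, and your plots could suggest that you had missed the trough.

Even with correct onset phases, that method can leave about 40° between conditions at P1 where causal estimation leaves about 170°. Backward leakage is the likely explanation, and it doesn't imply a miss.

Please use the endpoint-corrected Hilbert transform. Cut a raw window ending at each time point, Fourier transform it, zero the negative frequencies and double the positive ones. Multiply by the complex response of a causal filter passing 0.75 to 1.25 times the person's alpha frequency, invert, and plot the final sample's angle. Judge targeting from the onset plot, and caption the P1 plot as largely reflecting the prestimulus rhythm.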